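Left overnight, plant cells carrying a hormone-responsive luciferase plasmid can give a bright signal before receiving any hormone. The supposedly idle reporter has been expressed all along, and stored enzyme probably explains why adding hormone then seems to do so little.

Bacteria carrying a transposon and a hyperactive enzyme to move it can dwindle away although the enzyme's gene is never induced. Trace expression probably lets the transposon jump early, wrecking the plasmid or essential genes. In both systems, things happen before the experimenter throws the switch.

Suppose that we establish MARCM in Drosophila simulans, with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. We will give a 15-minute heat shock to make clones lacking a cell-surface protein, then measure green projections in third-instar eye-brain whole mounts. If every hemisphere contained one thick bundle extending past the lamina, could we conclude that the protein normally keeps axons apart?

The inference assigns everything visible to the induction, although the uninduced state has never been examined. Systems held off by regulation often have output of their own, and this is easily confused with the effect under study. Heat shock corresponds to the hormone or bacterial inducer, Gal80 repression to the idle state, and a green bundle possibly to the background. Normal anatomy could thus be reported as a fully penetrant clumping defect. Unlike luciferase background, however, a labelled structure can be separated from the signal by its position.

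In D. melanogaster, Bolwig's nerve, the larval optic nerve, is GFP-positive despite Tub-Gal80, so one bundle passes through the optic stalk into the brain even without clones. The cause is unknown, and neither parallel supplies it. The same labelling in D. simulans is a suspicion that must be tested before concluding anything.

Image unshocked larvae of the full genotype across the entire disc, stalk and lobe. If the bundle is the nerve, it should appear there too, with no cell bodies in the disc. Exclude it, and compare mutant with wild-type clones using only axons that can be followed back to green disc cells.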